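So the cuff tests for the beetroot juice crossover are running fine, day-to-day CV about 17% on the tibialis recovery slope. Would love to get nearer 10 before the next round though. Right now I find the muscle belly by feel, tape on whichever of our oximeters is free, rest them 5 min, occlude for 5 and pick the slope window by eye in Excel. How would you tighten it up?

I'd start with the slope window, because you can fix that on the data you already have. Recovery is so quick that shifting the window by a second or two changes the answer noticeably. Mark cuff release in the recording and fit a straight line over the next ten seconds, using a script or a locked Excel template. Rerun your repeat visits that way, and the drop in CV tells you how much came from picking by eye.

Next, give each participant the same oximeter and probe at every visit or, better, use one for the whole study. Different types can give slopes that differ twofold or more despite similar baselines, and even units of the same model can disagree. Use the fastest sampling and least smoothing available, and check whether your old pairs agree better when they happened to share a device.

Then make the placement repeatable, since fat thickness and the muscle sampled change over a centimetre or two. Find the belly once, record its distance below the tibial tuberosity and lateral to the crest, and photograph the probe outline. Use the same light taping and opaque cover each time, with the leg supported and the foot relaxed.

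I'd also extend the rest to 10 to 15 minutes supine at 22 to 24 °C, because they've just walked in on that muscle. Keep the five-minute occlusion, with the same cuff, position and pressure (usually 250 mmHg on the thigh) and a rapid release. Match the time of day and the interval after the juice, about 2.5 hours, with no caffeine for 12 hours, no hard exercise or alcohol for 24, and no antibacterial mouthwash throughout, as it blunts nitrate conversion.

Try this on eight to ten people on two days before the next round. The low teens is realistic, and 10% would be good for this measure. If you're still short, average two occlusions per visit, 15 to 20 minutes apart, though that won't remove true day-to-day variation.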